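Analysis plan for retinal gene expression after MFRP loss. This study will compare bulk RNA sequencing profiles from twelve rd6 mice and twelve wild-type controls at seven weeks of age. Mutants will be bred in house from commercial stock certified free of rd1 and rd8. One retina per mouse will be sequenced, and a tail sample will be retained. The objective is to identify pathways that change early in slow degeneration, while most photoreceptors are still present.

Eligibility will depend on *Pde6b* rd10 status as well as rd6, rd1 and rd8. Certification for rd1 concerns exon 7 and leaves rd10, in exon 13, untested. Homozygous rd10 eliminates the visible outer nuclear layer of rd6 mice by six weeks. Even a few such retinas would make missing photoreceptors look like gene repression caused by MFRP loss, and library normalization would not correct this.

Before mating, every founder and subsequent import will undergo exon 13 PCR and Sanger sequencing of c.1678C>T. Coding-strand calls will be wild-type for C, heterozygous for C/T and homozygous for T. Mutant breeders must be homozygous for rd6 and wild-type at the remaining sites, and their DNA will be archived.

Offspring will receive OCT at four and six weeks. Detachment or extreme thinning in a subset will trigger investigation for a second mutation before library preparation. Exclusions will be reported with genotypes, and expression will then be compared with allowance for litter.

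This precaution derives from one colony and assumes nothing about prevalence at our supplier.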